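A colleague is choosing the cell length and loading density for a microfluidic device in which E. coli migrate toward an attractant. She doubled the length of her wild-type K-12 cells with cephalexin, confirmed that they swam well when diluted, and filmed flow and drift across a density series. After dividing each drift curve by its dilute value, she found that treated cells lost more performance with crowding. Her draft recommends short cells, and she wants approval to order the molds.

Drift curves like these come from cells that swim, stir the fluid and repeatedly collide. If they express Antigen 43, the product of flu, collisions can end in adhesion, and cephalexin elongation can make this much more common. Her comparison may therefore mix length with clumping. Neither the dilute swimming check nor the normalization excludes this, since encounters increase with density. Clumps could lower drift, but the direction and magnitude of the error remain uncertain.

The order should wait until she has settled this. She should compare both cultures by microscopy or settling at the top density and longest run time. If they remain dispersed, her strain is suitable. If Antigen 43 causes aggregation, she needs Δflu for both lengths. The untreated mutant must behave like the parent in collective motion and chemotaxis, and the elongated mutant must swim normally and stay dispersed.

The design comparison then goes as follows.

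1. Cover volume fractions of about 0.0005 to 0.1 at several channel heights. Measure density at the imaging site, and verify the gradient with dye.
2. Fourier transform the velocity field to obtain E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), with A the imaged area. The high-density peak q* gives vortex size π/q*. Subtract the dilute value from E(q*) to get the collective amplitude.
3. Measure swimming speed v₀ at every density, since it can double. In differential dynamic microscopy, use the low-q plateau for long cells to avoid underestimating it.
4. Divide drift by the motile fraction and v₀², then normalize to each condition's dilute value.
5. Plot this coefficient against amplitude. A shared curve suggests that length acts through collective flow.

Her recommendation could reverse. Dispersed cells of double length can generate weaker flows and keep more chemotaxis in channels a few tens of micrometers deep, with little difference in very shallow ones.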